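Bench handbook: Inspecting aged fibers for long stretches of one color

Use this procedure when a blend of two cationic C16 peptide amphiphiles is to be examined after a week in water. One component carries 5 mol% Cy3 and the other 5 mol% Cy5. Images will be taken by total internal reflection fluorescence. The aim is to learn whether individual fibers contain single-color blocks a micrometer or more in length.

1. Keep the existing labels. Which monomer carries which dye affects cross-correlation in these fibers, so ranking mixing from images calls for both assignments. Looking for long blocks involves no comparison of mean correlations, and one assignment serves.

2. Image isolated fibers in both channels, because crossings can resemble color changes.

3. Overlay the channels and inspect each fiber along its length. Micrometer blocks are well above the resolution limit and can be seen directly.

4. Record whether such blocks are present, and save representative images with scale bars.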